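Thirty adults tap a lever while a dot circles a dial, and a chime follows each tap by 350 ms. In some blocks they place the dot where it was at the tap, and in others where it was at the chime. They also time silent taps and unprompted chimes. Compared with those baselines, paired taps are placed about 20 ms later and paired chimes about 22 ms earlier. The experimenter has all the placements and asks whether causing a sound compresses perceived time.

Fit each person's placements with a wrong-event mixture, and compare it with null and causal-inference models before claiming compression. The reason follows from how a placement arises.

Put the tap at zero. With unchanged perception, a trial supplies two impressions, distributed as fA = Normal(bA, vA) and fO = Normal(350 + bO, vO), using baseline biases b and variances v. Always reporting the requested impression gives the null model.

Now let the person retrieve the other impression with probability p. Tap placements follow (1 − p)fA + p·fO, whose mean is bA + p(350 + bO − bA). Baseline subtraction removes only the first term. Chime placements move equally far in reverse. Thus p = 0.06 produces about 21 ms each way, and means cannot decide the question.

The mixture also predicts a shape: most placements stay at baseline while a few sit at the other event. Causal inference instead predicts attraction toward a precision-weighted compromise when the impressions seem linked.

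Therefore keep the distant placements, share p across both judgments, maximize each model's likelihood per person, and compare AIC, treating differences below about 2.5 as ties. A mixture win leaves compression unestablished, though still possible.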